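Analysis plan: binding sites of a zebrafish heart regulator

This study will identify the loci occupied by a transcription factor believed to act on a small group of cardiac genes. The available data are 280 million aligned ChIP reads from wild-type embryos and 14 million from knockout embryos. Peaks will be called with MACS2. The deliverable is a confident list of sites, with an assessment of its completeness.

Standard practice would submit every read and let MACS2 scale the libraries. With a twentyfold imbalance and few sites, that can return roughly half the peaks obtainable from subsets near the control's depth.

We will therefore draw five random subsets before duplicate removal, each containing 7% of the ChIP reads, or about 20 million. Each will be called against the knockout at q = 0.05. Because the loss is not widely documented, a full-library call will serve as a diagnostic. It will not define the confident set if it finds fewer peaks.

To assess completeness, subsets will be called again with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Peaks consistently passing an irreproducible discovery rate of 0.01 across all pairs will be compared with the default subset calls. Disagreement will prompt a search for a stable list at other depths.

Weak sites seen only by inspecting tracks at cardiac genes will be reported separately. An independent embryo collection will provide confirmation, since resampling cannot expose library artifacts.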